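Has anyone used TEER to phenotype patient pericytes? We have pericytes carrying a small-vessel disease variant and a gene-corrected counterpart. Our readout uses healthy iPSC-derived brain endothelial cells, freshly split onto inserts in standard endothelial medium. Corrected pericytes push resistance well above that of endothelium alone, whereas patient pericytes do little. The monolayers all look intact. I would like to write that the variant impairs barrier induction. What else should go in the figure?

Add the same three groups with the endothelium plated in 10 µM Y-27632. Many labs save this ROCK inhibitor for thawing, but freshly split cells also attach and spread better with it. Leaving it out can sacrifice around half the resistance of an intact-looking sheet, which healthy pericytes can recover. Your variant might therefore impair rescue from plating stress, which is a different claim from impaired induction.

Prepare all six groups from a single endothelial harvest. Withdraw the inhibitor above and below the filter at 24 hours, before introducing either pericyte line, so that the drug cannot affect them. Use equal pericyte numbers in the lower wells and endothelial medium everywhere. Follow blank-corrected resistance times filter area daily for seven days, with two inserts per group and at least three differentiations.

If treated endothelium alone matches your best co-culture and neither line improves it, describe a rescue defect. If only corrected pericytes exceed that stable baseline, your induction claim gains support. Little is established here for patient pericytes, so show both plating conditions.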